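Dear student,

A microbiologist would naturally assume that a drug which stops Staphylococcus in broth will, given generously, work in serum. Yet targocil, which blocks export of a cell wall polymer, can fail to prevent that polymer's buildup in serum, even far above its broth dose.

Similarly, gut lining in still, oxygen-poor culture can be ruined by a normal amount of bile when sterile, but survive it alongside resident bacteria. Neither effect is understood. In each, a chemical hits harder in the more pared-down setting. That brings me to your plan.

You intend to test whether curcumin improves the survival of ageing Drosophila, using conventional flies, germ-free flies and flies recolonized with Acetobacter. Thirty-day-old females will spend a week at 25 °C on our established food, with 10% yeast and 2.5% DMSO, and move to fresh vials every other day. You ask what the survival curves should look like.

You too are paring down a living system while assuming that a familiar dose will behave as before. Your germ-free flies resemble the broth culture and the sterile lining, with DMSO as the chemical. I would expect their curves to risk falling early even without curcumin, burying any benefit. You might then decide that curcumin needs bacteria to work.

The size of the loss on our food is uncertain, but 2.5% DMSO can itself kill germ-free adults when conventional flies are fine. Please don't keep it to match our old data, as no added control will give you back the hidden benefit. Put every group on 0.25%, adding 250 µL of completely dissolved 400× stock per 100 mL. First run a week of vehicle against solvent-free food in each group. Include the Acetobacter flies, which can fare worse than germ-free ones even at 0.25%, and lower the solvent again if any pair separates.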